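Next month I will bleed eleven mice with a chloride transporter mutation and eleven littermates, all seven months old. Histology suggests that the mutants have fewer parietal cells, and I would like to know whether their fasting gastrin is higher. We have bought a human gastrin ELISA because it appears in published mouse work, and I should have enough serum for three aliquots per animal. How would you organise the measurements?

Before using any study serum, show that your kit separates mice known to have high gastrin from matched normal mice. About four of each is practical. Use mutants that cannot secrete acid, or animals on sustained, strong proton pump inhibition with suppression verified. Published human kits are not guaranteed to detect even these elevations, although evidence of failure is sparse.

Fast every animal equally, ice the blood immediately, spin it cold and store aliquots at −80 °C.

Include spikes and serial dilutions, taking high-gastrin serum down to normal concentrations, since your effect may be modest. These checks cannot replace the control mice, because human spikes say nothing about recognition of the mouse hormone.

Subtract the normal group's mean natural log concentration from the high group's, then exponentiate the difference and its Welch confidence limits. If the expected rise is missing or badly compressed, use a mouse-validated radioimmunoassay. Otherwise, analyse your genotypes identically.

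Also count parietal cells per gland at matched sites. If the loss is confirmed but gastrin looks normal, test an unthawed aliquot with a second assay.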